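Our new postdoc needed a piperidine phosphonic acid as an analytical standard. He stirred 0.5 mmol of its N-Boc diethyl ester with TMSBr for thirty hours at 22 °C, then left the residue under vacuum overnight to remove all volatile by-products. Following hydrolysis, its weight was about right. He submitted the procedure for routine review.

Put 3-mercaptopropyl silica and triethylamine in the flask before any TMSBr. Otherwise, ethyl bromide from the esters has hours to alkylate the deprotected nitrogen, even in a cool, base-free mixture, and vacuum cannot reverse that. At this scale, try 2 mmol each of thiol and triethylamine in dry acetonitrile, followed by 4 mmol of TMSBr at 0 °C. Stir at room temperature and filter off the spent scavenger before workup. These quantities are provisional, so test a fraction first and inspect the desalted product for N-ethyl signals by NMR.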